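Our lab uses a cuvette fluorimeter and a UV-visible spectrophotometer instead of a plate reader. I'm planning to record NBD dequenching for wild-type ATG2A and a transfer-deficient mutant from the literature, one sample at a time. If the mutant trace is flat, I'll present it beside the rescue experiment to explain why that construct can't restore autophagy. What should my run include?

Include a tethering measurement. Going by bench experience, expect this mutant to tether poorly in vitro too, which could itself flatten your trace. Use the spectrophotometer to follow absorbance at 405 nm in matched reactions, comparing mutant with wild type at a few concentrations around 250 nM. Run liposomes alone for background and protein alone for aggregation. If tethering is reduced or you omit it, write that a tethering defect remains possible. If it matches wild type and transfer is lost, confirm normal expression and localisation, then cite failed rescue as supporting a transfer requirement.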